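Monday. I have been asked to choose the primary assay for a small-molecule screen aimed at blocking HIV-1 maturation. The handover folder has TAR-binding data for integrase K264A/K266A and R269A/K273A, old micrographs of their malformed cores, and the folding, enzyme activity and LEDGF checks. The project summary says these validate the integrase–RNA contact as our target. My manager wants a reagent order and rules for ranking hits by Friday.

My ranking rules depend on whether those mutants really isolate RNA binding, and I doubt they do. INI1/SMARCB1 uses the same C-terminal residues, and both pairs of substitutions damage the two interactions to a similar degree. Nothing in the folder would catch that. Even W235E keeps LEDGF binding while losing nearly all INI1 binding.

So I need His-SUMO-INI1(183–304) as well as biotinylated TAR. I will test the GST-tagged domains against both by Alpha, below saturation and at about 100 mM NaCl, with W235F as the binding control and W235E as the nonbinding one. I will compare (mutant − background)/(wild type − background) between partners, then confirm by full-length pull-down. That matters most for K264A/K266A, where the evidence stops at the isolated domain.

If both signals fall, I must rewrite the target as the shared surface. Depleting INI1 would not resolve things, because particle production suffers.

TAR can still be the primary assay, but every hit gets an INI1 measurement. I will keep compounds that block both, since we do not know which contact drives maturation.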